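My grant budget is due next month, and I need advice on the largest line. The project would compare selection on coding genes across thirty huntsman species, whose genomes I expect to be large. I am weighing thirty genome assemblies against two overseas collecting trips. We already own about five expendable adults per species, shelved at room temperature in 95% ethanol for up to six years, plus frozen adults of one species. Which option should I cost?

Cost a third option first, which is transcriptomes from the adults you own. Both of your options pay to get around a loss of RNA that you haven't established. Huntsman spiders stored like these give thousands of shared single-copy genes when the extract is good, and sequencing transcripts avoids paying for most of a large genome's noncoding DNA.

Make the first budget stage a pilot on a few shelved adults of varied storage age and a frozen adult of the same species. Include whole-body grinding over liquid nitrogen, TRIzol and glycogen extraction, capillary electrophoresis, cDNA amplification, libraries selected at 500–700 bp, and 250 bp paired-end reads. Allow analysis time to remove prey and microbial transcripts and to compare complete conserved (BUSCO) genes and ortholog counts at one read depth.

For the second stage, price more extractions than libraries, since some extracts may be rejected, and adjust using the pilot's pass rate. Extraction destroys each adult, so exclude vouchers from your count.

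Request thirty transcriptomes, conditional on near-control performance, with a contingency for collecting or DNA sequencing.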